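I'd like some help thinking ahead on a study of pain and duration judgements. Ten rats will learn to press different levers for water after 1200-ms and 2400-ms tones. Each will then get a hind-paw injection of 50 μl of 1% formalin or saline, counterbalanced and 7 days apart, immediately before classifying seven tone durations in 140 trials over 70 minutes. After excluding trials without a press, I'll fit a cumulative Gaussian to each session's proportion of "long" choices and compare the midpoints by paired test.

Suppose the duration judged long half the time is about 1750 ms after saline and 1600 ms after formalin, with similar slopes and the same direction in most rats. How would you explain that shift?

The lower midpoint means that a 1600-ms tone after formalin is classified like a 1750-ms tone after saline, as though it lasted about 9% longer. Similar slopes indicate that discrimination is largely preserved, and the counterbalanced, within-rat comparison makes test order or one unusual animal an unlikely cause.

Rats may skip trials while licking the paw, so could excluding those trials create the shift? Omissions unrelated to the choice would reduce precision without moving the midpoint. If they removed the most painful moments, they would tend to make you underestimate an effect that grows with pain. To manufacture this result, rats would have to skip specifically those trials they would have called "short". For a typical curve, your shift might raise "long" choices near the midpoint from 50% to roughly 65%, which would require losing nearly half the "short" responses there and none of the "long" ones. Paw licking is very unlikely to be that selective, so the exclusion is reasonable.

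I would explain the shift as formalin pain causing rats to judge the tones as longer, with little loss of precision. A plausible mechanism is that pain-related arousal speeds internal timing, so a tone reaches the standard for "long", learned without pain, sooner. Simple distraction from the tone would usually push the midpoint upwards instead. The mechanism remains an interpretation, but the behavioural finding is overestimation of duration during acute inflammatory pain.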